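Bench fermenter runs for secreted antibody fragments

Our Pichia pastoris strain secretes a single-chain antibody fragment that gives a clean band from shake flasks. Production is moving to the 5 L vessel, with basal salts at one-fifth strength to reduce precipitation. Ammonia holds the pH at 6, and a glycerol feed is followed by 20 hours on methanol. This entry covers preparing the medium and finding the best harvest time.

1. Per liter, mix 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH with the usual glycerol and trace salts.
2. **Add 5 g/L ammonium chloride, then adjust the pH with ammonia and inoculate.** Starting ammonium comes from neutralizing the acid, so dilution cuts it from roughly 350 to 70 mM. The controller follows acidity and may not maintain that reserve. Without the supplement, proteolysis can start abruptly and destroy all the fragment between daily samples.
3. During pilots, measure ammonium and save supernatant every few hours from the glycerol feed onward. Supplement early if it heads toward depletion, because the dose rests on limited experience and may need raising.
4. Run reducing gels, since disulfides can hold cleaved pieces together. Harvest when intact fragment peaks.
5. If degradation continues despite ample ammonium, try shorter induction and lower biomass.
6. Dilute or diafilter before ion exchange, because the supplement adds roughly 12 mS/cm to the initial conductivity.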